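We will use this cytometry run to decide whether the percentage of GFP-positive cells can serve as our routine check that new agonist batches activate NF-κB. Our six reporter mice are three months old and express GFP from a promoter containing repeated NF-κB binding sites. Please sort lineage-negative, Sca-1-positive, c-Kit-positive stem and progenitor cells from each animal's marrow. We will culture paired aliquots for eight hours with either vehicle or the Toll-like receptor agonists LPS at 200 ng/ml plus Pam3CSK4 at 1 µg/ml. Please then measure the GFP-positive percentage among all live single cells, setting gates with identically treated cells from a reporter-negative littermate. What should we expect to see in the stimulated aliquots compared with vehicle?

Stem and progenitor cells carry TLR4 and TLR2, so LPS and Pam3CSK4 can activate NF-κB in them directly, and these doses are ample. NF-κB enters the nucleus within an hour, and GFP needs a few more hours to accumulate and mature, so eight hours should be enough.

Before that, though, our cells go through marrow extraction and sorting, bringing along any GFP made in the mouse and perhaps making more under stress. Ordinary GFP lasts about a day, so this background will persist. If nearly all vehicle cells were already positive, stimulation could brighten them without changing the percentage. But that would take substantial activity throughout a largely resting population from young animals. Some background is likely, and the paired vehicle aliquots will show how much room remains.

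In culture, stimulation can raise Sca-1 and change cell size and autofluorescence. Since we sort first and then count all live single cells, shifting markers cannot move cells into or out of our population, and the identically treated littermate cells account for autofluorescence. Dead cells do leave the denominator, but even doubling the percentage that way would require losing at least half the cells, all negative, which is implausible in eight hours.

Finally, the percentage becomes a judgement about a batch, and here we lose the identity of the agonist responsible. Both receptors signal through MyD88 to the same reporter. If a new LPS batch were inactive, Pam3CSK4 at 1 µg/ml could still push most responsive cells over the gate, and a cell counts only once however bright it is. The mixture could therefore pass with one failed component.

We should expect a clearly higher GFP-positive percentage in stimulated aliquots than in vehicle. I am fairly confident of the direction, though not the size. That would support using this readout, provided routine checks test each new agonist on its own, since its partner risks masking a bad batch.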